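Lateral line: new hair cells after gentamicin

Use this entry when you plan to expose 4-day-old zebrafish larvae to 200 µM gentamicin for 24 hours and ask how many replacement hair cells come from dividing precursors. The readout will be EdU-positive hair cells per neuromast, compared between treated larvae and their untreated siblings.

1. Add 500 µM EdU at the same time as the gentamicin, at 28.5°C. In practice, labeling begun at washout misses part or all of the rise over controls, although hair cells return.
2. Give siblings EdU alone, since normal growth also produces labeled hair cells.
3. After 24 hours, wash three times and fix about ten larvae per group to provide a baseline.
4. Chase another ten per group in plain medium for 48 hours to allow regrowth, then fix.
5. Develop the EdU by click chemistry, stain with HCS-1 and DAPI, and count labeled and total hair cells. The final total minus the washout mean measures regrowth without depending on EdU.
6. When larvae are available, also label treated and untreated wild types for 24 hours from washout, with their own 48-hour chase, because the earlier window works but is not proven superior. Adopt whichever shows extra labeled hair cells, or span both if both do. If neither does, verify killing, regrowth and EdU detection.
7. Otherwise, keep EdU in the drug bath and describe the result as hair cells from precursors labeled during exposure.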